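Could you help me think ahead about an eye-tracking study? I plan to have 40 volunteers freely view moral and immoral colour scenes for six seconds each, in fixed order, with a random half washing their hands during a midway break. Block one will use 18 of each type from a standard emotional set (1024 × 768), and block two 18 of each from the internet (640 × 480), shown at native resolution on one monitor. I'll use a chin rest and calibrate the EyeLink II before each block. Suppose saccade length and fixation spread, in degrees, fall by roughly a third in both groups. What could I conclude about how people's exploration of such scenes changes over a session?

Your tracker measures eye rotation, and in free viewing that depends heavily on how far apart the interesting things are on the screen. At native resolution, with the same display settings and viewing distance, your second set will be 640/1024, or 62.5%, as wide and tall as the first. Someone exploring every picture in exactly the same way would therefore show about 37.5% less fixation spread in degrees, with saccades shortening roughly in proportion. That is essentially your whole effect, with no change in the viewer. Calibration and the chin rest will only ensure that you measure it accurately.

The sets may also differ in contrast, orientation and composition. Those features can shift gaze, but they would need to differ strongly and consistently across 36 pictures to shrink exploration by a third. They are probably secondary to size, although they prevent you from interpreting any small remainder as fatigue or habituation.

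You could therefore conclude nothing reliable about change over the session. The likeliest reading is that people made smaller eye movements over smaller pictures. Display everything at the same angular size and effective resolution, mix both sources across blocks, and counterbalance which pictures come first. For data already collected, expressing gaze relative to image dimensions should remove most of the drop, but cannot separate picture set from time. The randomised washing comparison remains valid, since both groups get the same size change, though a similar fall in both gives no evidence of a washing effect.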